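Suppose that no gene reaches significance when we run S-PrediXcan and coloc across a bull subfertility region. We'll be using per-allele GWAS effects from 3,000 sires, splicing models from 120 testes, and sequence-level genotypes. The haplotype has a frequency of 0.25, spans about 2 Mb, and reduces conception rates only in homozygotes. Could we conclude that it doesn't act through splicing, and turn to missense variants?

Your negative would rest on a model whose shape differs from that of the effect. A line forced through two equal groups and one different group captures only part of the difference, and every later analysis inherits the shortfall.

Here the equal groups are noncarriers and heterozygotes. At a frequency of 0.25, per-allele testing retains about 40% of the chi-square signal, so you might dismiss a true splicing mechanism because its fertility evidence arrived weakened.

Before changing course, repeat both analyses with recessive GWAS statistics. The dosage-trained models are no bar to this: missplicing can rise with each copy while conception suffers only with two. Test each homozygote against the other two genotypes, keep the smaller P value at every variant, and orient all effects to the alternate allele. If that peak beats the additive one, use the results without a significance filter, and colocalize over about ±5 Mb once it passes 5×10⁻⁸.

Gene P values may be optimistic, so demand PP.H4 above 0.8 too. If testis still yields nothing, splicing remains possible, and you should try the same recessive statistics against another reproductive tissue.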